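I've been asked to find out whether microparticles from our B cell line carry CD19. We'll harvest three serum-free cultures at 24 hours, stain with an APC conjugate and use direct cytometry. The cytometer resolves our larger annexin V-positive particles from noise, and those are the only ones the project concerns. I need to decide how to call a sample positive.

Anyone would ask whether the smallest vesicles will escape detection, but we only want an answer about the larger ones.

What bothers me is that I need a zero for a binding measurement. Incidental sticking depends on both the reagent and the surface it meets. If my blank changes either one, it measures some other background, which may be lower than mine.

An isotype changes the reagent, and antibody in buffer removes the surface. Against either, anti-CD19 that simply clings to membranes would look like CD19. All three cultures could agree, and I'd report a reproducible false positive.

Microparticles without CD19 can stain above those controls, so my zero has to be this antibody on such particles. I'll confirm that our T cell and monocyte lines lack CD19, harvest their particles identically, and stain equal amounts with the same filtered, titrated conjugate at one concentration. CD41 on platelet microparticles will be my positive control. Within the annexin V-positive gate, I'll subtract the negative particles' fluorescence and require a difference consistently larger than the spread among negative preparations. If they all shift alike, I'll write "no specific staining detected".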